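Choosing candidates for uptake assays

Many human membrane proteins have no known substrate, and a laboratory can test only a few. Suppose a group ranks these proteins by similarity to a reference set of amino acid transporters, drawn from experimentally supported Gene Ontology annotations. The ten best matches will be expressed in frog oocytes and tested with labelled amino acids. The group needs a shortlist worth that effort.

A hurried ranking could send relatives of ion channels to the bench as likely transporters. The reference set inherits its labels through is_a relations, and these can be mistaken however sound the underlying experiments are. The 2025-03-16 ontology, for instance, treats glutamate-gated ion channel activity (GO:0004970) as a kind of amino acid transport (GO:0015171), confusing the molecule that opens a pore with its cargo. Humans have 18 ionotropic glutamate receptor genes, so they might form a tenth to a fifth of the set. That is only an estimate, which a tally by family can check.

Prepare the reference before computing similarities. Compare the definition of each contributing descendant term with the requirement that an amino acid pass through the membrane. Where it fails, find the responsible relation and remove the misplaced term together with everything beneath it. Gather reference proteins from direct annotations to the surviving terms, and then rank the candidates.

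Good retrieval of held-out reference proteins cannot replace this inspection. Receptors resemble one another, so they can be recovered reliably under an entirely false label.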